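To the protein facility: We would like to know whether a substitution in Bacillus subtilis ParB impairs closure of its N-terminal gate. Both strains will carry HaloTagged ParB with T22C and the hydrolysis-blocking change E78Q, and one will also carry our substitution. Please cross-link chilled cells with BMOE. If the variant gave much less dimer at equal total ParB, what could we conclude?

Reply: You would be judging a process from the amount of one state, which misleads if that state is rapidly emptied. With normally hydrolysing ParB, the cellular dimer is barely visible despite ample protein on the chromosome, presumably because hydrolysis reopens gates faster than they close.

That route out is blocked in both your strains, so it cannot explain a difference. You could conclude that the substitution impairs formation of a stably closed gate. This says nothing about chromosome loading, since E78Q closes largely without parS, but closure is your question.

We will use the standard 0.5 mM BMOE for 15 minutes on ice, then quench, label and report dimer over total ParB.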